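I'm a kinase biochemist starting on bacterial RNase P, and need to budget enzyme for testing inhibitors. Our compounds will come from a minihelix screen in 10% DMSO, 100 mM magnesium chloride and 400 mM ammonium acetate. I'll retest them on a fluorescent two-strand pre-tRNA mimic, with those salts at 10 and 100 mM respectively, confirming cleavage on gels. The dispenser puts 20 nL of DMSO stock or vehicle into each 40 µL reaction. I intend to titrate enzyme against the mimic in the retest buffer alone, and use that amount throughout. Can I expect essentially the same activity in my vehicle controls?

The vehicle is 20 nL in 40 µL, which is 0.05% DMSO, or about 7 mM. That is two hundred times less than in the screen, and it is the only intended chemical difference between the titration and the vehicle controls.

Could that much change cleavage? DMSO at several percent can loosen RNA structure and alter hydration, so I wouldn't assume the screen's 10% is neutral. At 0.05%, though, the solvent properties are practically those of the buffer. The mimic depends on two strands staying paired, but DMSO lowers duplex melting temperatures by less than about a degree per percent, making this a shift of hundredths of a degree. Although 7 mM is close to the magnesium concentration, DMSO competes poorly with bulk water for the ion and should not deplete it.

The drop to 10 mM magnesium and 100 mM ammonium acetate matters much more, because RNase P folding, substrate binding and catalysis all depend on ions, especially if the RNA subunit is used alone. Changing the substrate matters too. Those differences would undermine an enzyme amount borrowed from the screen, but the titration uses the actual mimic in the actual retest buffer, so it already accounts for them.

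That leaves the step from cleavage to fluorescence. So little DMSO is unlikely to affect the dye appreciably, the added volume is negligible, and the gels will show whether the signal reflects real cutting. I can't find a credible way for the vehicle to shift the result.

Yes, I'd expect essentially the same activity in the vehicle controls, within ordinary assay scatter, and I'm quite confident of that. Titrate in the retest buffer and budget from that amount as planned.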